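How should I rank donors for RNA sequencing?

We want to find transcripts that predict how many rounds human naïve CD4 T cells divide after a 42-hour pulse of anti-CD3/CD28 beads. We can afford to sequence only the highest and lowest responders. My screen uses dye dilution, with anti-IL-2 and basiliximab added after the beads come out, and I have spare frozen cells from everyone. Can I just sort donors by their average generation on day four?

That ranking could send the wrong donors for sequencing. Cells deprived of IL-2 die, so your day-four averages may rest on a handful of survivors, and picking extremes favors the noisiest estimates.

Thaw the spare cells and repeat the screen with IL-2 added to the blocking mixture. Once the beads are out, wash twice, take a baseline count, and plate in 1 µg/mL basiliximab, 5 µg/mL anti-IL-2 clone MQ1-17H12, and 31.6 U/mL IL-2. That is more IL-2 than the antibodies can neutralize, yet with CD25 blocked it keeps cells alive without making them divide longer.

Collect absolute live counts daily for four days. Weight generation i by its count divided by 2^i, so that prolific founders are not overrepresented. Rank donors by the highest weighted mean generation they reach.

Try a few donors first, since only one lab's work supports these amounts. Relative to wells with just antibodies, the summed weights should be larger late on, while the means should agree wherever both have enough cells. Use less IL-2 if the means climb. Keep plain-medium wells too, to see what each donor's own IL-2 contributes.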